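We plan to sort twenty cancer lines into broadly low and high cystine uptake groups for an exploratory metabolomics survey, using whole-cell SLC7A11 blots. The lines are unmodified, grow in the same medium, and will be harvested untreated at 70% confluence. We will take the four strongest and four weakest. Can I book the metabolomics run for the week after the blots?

You are using the amount of a protein to represent its activity, although it relies on a partner that others share. That can fail when extra copies are forced into a cell whose partner supply is already committed. SLC7A11 expressed from a transgene tends to give less uptake than its band implies, probably through competition for SLC3A2, so engineered lines must be matched by measured uptake.

Your lines, however, carry no added copies. Among unmodified cancer lines, SLC7A11 abundance broadly tracks cystine uptake, and a broad split between the extremes is all you need. Run the blots with your normal loading control, take the four lines at each end, and book the following week.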